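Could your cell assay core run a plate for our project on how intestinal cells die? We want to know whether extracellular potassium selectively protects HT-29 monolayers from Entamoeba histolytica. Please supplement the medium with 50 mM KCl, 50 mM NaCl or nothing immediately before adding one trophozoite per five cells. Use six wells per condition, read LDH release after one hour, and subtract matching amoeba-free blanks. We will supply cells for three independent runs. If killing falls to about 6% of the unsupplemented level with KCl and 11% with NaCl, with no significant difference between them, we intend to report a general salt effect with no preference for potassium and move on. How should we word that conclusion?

LDH release tells us how much enzyme escaped from damaged cells, and your figures would mean that both salts prevented most of that release. Getting from there to "no preference for potassium" requires that the assay could have shown a preference if one existed.

Let us first check the readout. Matching blanks account for salt making the HT-29 cells leak on their own. This much salt is unlikely to inhibit the LDH reaction by nine tenths, and one hour leaves little time for differences in growth. I would therefore believe the protection.

The difficulty is how complete it is. Adding 50 mM of either salt raises osmolarity by nearly 100 mOsm per litre, about a third, which could itself hamper the amoebae. Whatever the cause, sodium leaves only 11% of the killing for potassium to improve upon. Two treatments near their maximum effect look alike even if one works at a much lower concentration. At 10 or 20 mM, potassium might still protect strongly while sodium does little, or both might fade together. Your plate would look the same either way.

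The statistics cannot separate those possibilities. Protection of 94% and 89% sounds almost identical, yet the same numbers say that potassium leaves roughly half as much killing. Both are small signals obtained by subtracting a blank, and your independent sample size is three runs, however many wells each contains. A real twofold difference could easily miss significance.

Write: "At 50 mM, KCl and NaCl both strongly reduced killing, to about 6% and 11% of control; potassium selectivity could not be resolved at this near-maximal protection." I am confident these data would not establish "no preference", though selectivity may still prove absent. Before moving on, have us run both salts at 5, 10, 25 and 50 mM in your three runs.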